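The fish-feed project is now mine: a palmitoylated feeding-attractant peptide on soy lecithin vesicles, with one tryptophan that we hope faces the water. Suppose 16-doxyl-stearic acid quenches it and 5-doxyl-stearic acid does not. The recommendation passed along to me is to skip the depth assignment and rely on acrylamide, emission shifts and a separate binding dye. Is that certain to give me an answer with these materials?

No, because acrylamide and spectra average bound and free peptide, and they can disagree. It is still the right plan. Cholesterol- or tocopherol-tagged, PEG-linked VIKI peptides, which self-assemble, give this pattern in POPC while at least partly water-exposed. My materials fall outside that evidence, so the pattern would establish neither burial nor exposure for me.

I'll get acrylamide slopes from I0/I = 1 + Ksv[Q], exciting at 290 nm, for 5 μM peptide with and without 0.5 mm-scale lipid loading, specifically 0.5 mM. The unpalmitoylated version gets the same treatment. Then I'll compare emission centers of mass at 10 μM peptide in 2 μM dodecyl maltoside, with and without 2 mM lipid. A mostly unchanged slope plus a red shift means at least partial exposure.

Binding needs its own evidence, namely a peptide-dependent decline in the di-8-ANEPPS 455/525 nm excitation ratio at 670 nm emission, checked against solvent and free palmitate.

I'll order the dye and untagged peptide today, and tell the team to expect an assessment of exposure and binding with no depth figure.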